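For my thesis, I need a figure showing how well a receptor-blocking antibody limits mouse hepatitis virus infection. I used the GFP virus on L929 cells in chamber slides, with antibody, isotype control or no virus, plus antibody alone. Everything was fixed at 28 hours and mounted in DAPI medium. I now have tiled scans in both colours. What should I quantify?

Give the figure three panels: GFP area, syncytia and total nuclei, all normalised to scanned area. It matters most that you identify syncytia without consulting GFP. Fluorescence in this system peaks at roughly 20 to 24 hours and then fades as cells die, so your slides may hold fused cells that are no longer green. Missing these, especially in the isotype chambers, could hide part of the antibody's effect.

In CellProfiler, segment DAPI with a generous upper size limit, group nearby nuclei using SplitOrMergeObjects, and filter for large groups. Calibrate on syncytia you have circled yourself. Comparably crowded uninfected chambers should yield almost none, and the antibody-only chambers will reveal any clumping caused by treatment. Plot cluster area as well as number, because neighbouring syncytia merge.

For each infection readout, inhibition is 100 × (isotype − antibody) / (isotype − uninfected). Real protection should mean less green, less fusion and preserved nuclei.

There is no established correction for faded syncytia, so superimpose your masks to measure their share. Cells that have already detached remain beyond either mask.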